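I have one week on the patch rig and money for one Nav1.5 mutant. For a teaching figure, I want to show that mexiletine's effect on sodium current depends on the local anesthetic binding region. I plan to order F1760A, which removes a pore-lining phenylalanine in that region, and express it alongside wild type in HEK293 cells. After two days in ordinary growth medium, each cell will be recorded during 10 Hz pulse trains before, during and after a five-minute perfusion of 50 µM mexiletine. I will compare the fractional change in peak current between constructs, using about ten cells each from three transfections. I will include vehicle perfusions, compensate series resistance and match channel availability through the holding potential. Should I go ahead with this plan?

The comparison rests on the classic local anesthetic experiment, in which removing this phenylalanine weakens block that accumulates during repeated depolarization. For that logic to transfer, mexiletine must use the same site, the mutant must give measurable current, and the protocol must bring out binding without confusing it with altered gating.

The first two requirements are supported by established knowledge of this channel. Mexiletine is a close relative of lidocaine, F1760 is a major determinant of its use-dependent block, and F1760A generally gives usable currents in HEK293 cells. There is therefore little reason to expect that two days in ordinary medium will leave nothing to record.

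A less obvious possibility is that mexiletine raises current by helping channels reach the surface, as it can for some trafficking-defective mutants. That would oppose block and muddle the comparison. However, such rescue generally takes hours, and these cells first meet the drug during a five-minute perfusion. It should contribute very little.

Altered inactivation could also make the mutant appear resistant, because mexiletine prefers open and inactivated channels. Matching availability addresses the resting part of that difference, while each cell's drug-free train accounts for its own decline during pulsing. Rundown could mimic block, but vehicle perfusion and washout would reveal it. Unequal expression could distort peaks through voltage error, which series resistance compensation already addresses.

Finally, the stimulus could be too weak to separate the constructs. At 10 Hz, however, the interval is short relative to recovery from mexiletine block, and 50 µM is in the effective range. Wild type should show clear accumulating inhibition and the mutant much less. Some residual block is likely and would not undermine a claim of dependence on this region. A difference of the expected size should be evident with ten cells per construct across three transfections.

None of these objections survives well enough to justify a change, and confidence in a clear teaching figure is high. Order F1760A and run the plan as written.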